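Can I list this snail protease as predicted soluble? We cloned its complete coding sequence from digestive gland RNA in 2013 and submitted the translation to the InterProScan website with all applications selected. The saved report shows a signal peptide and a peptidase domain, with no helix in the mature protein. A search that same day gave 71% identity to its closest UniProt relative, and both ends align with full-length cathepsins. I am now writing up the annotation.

Best answer: Yes. Reports from that period can mislead when the query exactly matched a UniProt entry. The website could then silently omit transmembrane predictions, reportedly for licensing reasons, and you would need to force a fresh calculation or run TMHMM directly.

Your closest match on the day was only 71% identical, so the service had no stored result to return and analyzed your protein afresh. The sequence is complete, and no anchor was found. Annotate it as predicted soluble with an N-terminal signal peptide.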